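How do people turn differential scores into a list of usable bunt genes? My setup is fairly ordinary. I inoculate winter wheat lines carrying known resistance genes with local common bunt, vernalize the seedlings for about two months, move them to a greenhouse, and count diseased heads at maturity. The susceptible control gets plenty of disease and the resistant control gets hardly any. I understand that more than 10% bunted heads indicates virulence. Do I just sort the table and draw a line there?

That would risk discarding good genes, because the threshold does not carry over from the field. After lengthy cold and greenhouse growth, several lines that hold up outdoors may cross it. Controls at either extreme can hide this, and genes shift unequally, so rescaling will not help. Use your table for rough ranking and spotting strong resistance, and regard its failures as unconfirmed.

For verdicts, take the whole set outside with the same spores, at about 0.75 g per 100 g of seed. Sow in autumn into 5–10 °C soil, using two or more randomized blocks and around 140 plants per plot, and repeat the next year. Score the percentage of heads with any bunted spikelet. A gene is overcome if it repeatedly tops 10%. Keep it if it stays at or below that, provided the susceptible control reaches about 50%. Settle doubtful cases outdoors too.

Genes that fail only inside are best combined with other effective ones. The supporting evidence is narrow, so compare your two sets of verdicts to learn which genes are affected locally.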